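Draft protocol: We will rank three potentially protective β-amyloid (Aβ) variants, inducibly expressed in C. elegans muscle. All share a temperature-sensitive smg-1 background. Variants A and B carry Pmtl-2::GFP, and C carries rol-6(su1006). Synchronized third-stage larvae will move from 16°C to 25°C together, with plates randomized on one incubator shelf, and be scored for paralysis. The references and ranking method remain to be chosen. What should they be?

Comments: Uneven warming is the familiar hazard with heat induction, but a simultaneous shift and randomized positions keep it from favouring any strain. The ranking is more vulnerable to the fact that one candidate was built with a different accessory gene. Sorting raw values treats every difference between entries as merit, including those that come from how they were made.

Variant C is the exception here. Even though Rollers move abnormally from the outset, they paralyze later than intestinal GFP strains carrying an identical construct. No cause has been established, and the size needs measuring locally. C could therefore take first place without being any milder, and subtracting one common reference would leave that order unchanged. Each variant needs a baseline with its own marker.

1. Obtain two wild-type Aβ references in the same smg-1 background, one with Pmtl-2::GFP and one with rol-6(su1006).
2. Pilot both markers, scoring every two hours. Start GFP strains at 12 hours and Rollers at 12 to 18 hours.
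3. Assay three populations per genotype, totaling over 100 worms, on at least three occasions. Check total Aβ by immunoblot at about 24 hours.
4. Within each run, subtract the GFP reference's time to 50% paralysis from those of A and B, and the Roller reference's from that of C.
5. If C appears protective, rebuild it with GFP before giving it a final rank against A and B.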